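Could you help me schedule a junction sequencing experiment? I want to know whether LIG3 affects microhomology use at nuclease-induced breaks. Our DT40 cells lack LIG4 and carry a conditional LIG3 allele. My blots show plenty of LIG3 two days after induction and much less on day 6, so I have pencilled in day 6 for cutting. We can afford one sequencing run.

By day 6 you would be sequencing junctions from dying cells. Ligation activity collapses by days 2 to 3, while the band lingers, and apoptosis begins around day 4. First test daily whole-cell extracts on linearized, cohesive-ended plasmid, comparing products/(products + linear substrate) with uninduced controls. This mainly measures LIG3, even though LIG1 can still seal your chromosomal breaks. Fit both cutting and collection between the loss of joining and the rise in apoptosis, probably days 3 to 3.5, whatever the blot shows. Labs report mixed results, so verify both boundaries before paying for sequencing.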